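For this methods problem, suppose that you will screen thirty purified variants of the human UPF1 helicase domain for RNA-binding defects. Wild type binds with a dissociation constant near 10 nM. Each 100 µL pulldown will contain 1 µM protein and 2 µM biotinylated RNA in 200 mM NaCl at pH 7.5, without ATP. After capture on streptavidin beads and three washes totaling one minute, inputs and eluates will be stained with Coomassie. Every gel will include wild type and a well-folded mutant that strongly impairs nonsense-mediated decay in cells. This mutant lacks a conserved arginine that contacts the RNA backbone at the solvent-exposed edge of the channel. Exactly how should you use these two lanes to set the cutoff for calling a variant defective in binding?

It's tempting to put the cutoff midway between wild type and the mutant, but we only know that the mutant impairs decay. Good folding rules out a collapsed protein, yet the cellular defect could lie in ATPase coupling or translocation. Losing one exposed backbone contact might weaken binding only modestly.

Would we even see that? With 2 µM RNA and 1 µM protein, at least 2 − 1 = 1 µM RNA stays free. Wild-type occupancy is then roughly 1000/(1000 + 10) = 99%, while a tenfold weaker binder still reaches about 1000/(1000 + 100) = 91%. Coomassie won't reliably separate those.

The washes might expose a faster off-rate, but affinity alone doesn't tell us how much survives a minute. Nor can we count on 200 mM salt to separate them. So the mutant could look like wild type, leaving our cutoff inside the noise. And a strong band in either lane could partly reflect sticking to beads.

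We should therefore use wild type as the reference and treat the arginine mutant as another test variant, with no role in the cutoff. We'd define zero with a no-RNA pulldown for each protein, subtract that from its eluate, divide by input, and normalize to wild type on the same gel. Across three independent runs, we'd call a variant defective when its shortfall exceeds replicate variation, using Dunnett's comparison with wild type on the unnormalized recoveries and treating gel as a block.

As one precaution, we'd retest apparently normal variants by equilibrium titration, using fluorescent RNA well below 10 nM, before calling their binding intact.

We can be fairly confident of catching severe defects, while moderate ones may escape. We should expect the arginine mutant to retain substantial signal, though results for such mutants differ between labs, and its unknown off-rate makes that only a moderately safe bet.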